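An enzymologist would assume that a highly active preparation is complete. Yet bacterial formate hydrogenlyase, purified without oxygen and under some hydrogen, keeps its hydrogenase activity while losing nearly all of one loosely bound subunit. Hydrogen possibly weakens the contact.

Immunologists mapping antibodies by electron microscopy can likewise miss sites that a vaccine boosted. Single-armed antibody fragments that grip the antigen weakly possibly fall off during purification. In both cases, the inventory may record only what withstood preparation.

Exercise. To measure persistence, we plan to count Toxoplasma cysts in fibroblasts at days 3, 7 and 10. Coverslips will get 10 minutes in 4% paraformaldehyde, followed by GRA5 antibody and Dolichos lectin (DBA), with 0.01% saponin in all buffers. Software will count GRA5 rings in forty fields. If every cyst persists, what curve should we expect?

Solution. The count relies on something staying attached through lengthy handling. Weak attachments fail first, and what is lost gets scored as never present. GRA5 corresponds to the subunit or fragment, and staining in saponin to purification.

The analogies cannot say which cysts are vulnerable, but it is known that detergent sensitivity rises with age. Expect little loss at day 3 and roughly half the rings gone by day 10. The curve will fall although no cyst has disappeared, and interior puncta may suggest that GRA5 moved inward.

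Apply 0.01% saponin once for 10 minutes, wash it out, and keep every later buffer free of detergent. This pulse leaves day-3 walls unstained by DBA, so stain parallel coverslips at each age with saponin throughout. Identify cysts by transmitted light and a bradyzoite marker, and base the count on those.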